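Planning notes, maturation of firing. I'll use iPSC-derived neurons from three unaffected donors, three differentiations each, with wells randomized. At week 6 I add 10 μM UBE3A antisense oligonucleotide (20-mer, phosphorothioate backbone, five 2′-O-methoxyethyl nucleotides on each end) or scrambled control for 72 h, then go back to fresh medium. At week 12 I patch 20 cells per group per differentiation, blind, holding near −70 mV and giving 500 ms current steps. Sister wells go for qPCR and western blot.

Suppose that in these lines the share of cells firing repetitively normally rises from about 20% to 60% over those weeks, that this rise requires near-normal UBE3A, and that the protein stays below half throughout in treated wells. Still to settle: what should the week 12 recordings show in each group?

The prediction turns on whether a three-day treatment still matters six weeks later. A phosphorothioate gapmer with these protected ends can persist for weeks in nondividing neurons, and you have stipulated that UBE3A stays below half. The treated cells therefore spend the whole interval short of a protein they need for the rise in repetitive firing.

That persistence also made me consider off-target effects. The scrambled control covers general effects of the backbone and dose, but it doesn't cover RNase H cleavage of partly matching transcripts. To change the prediction, such cleavage would have to restore repetitive firing despite low UBE3A, or impair the cells enough to push them well below their starting level. Either requires a substantial hit on a relevant gene, which is possible but unlikely for a reasonably designed sequence. A second, non-overlapping oligonucleotide would strengthen the attribution, but I see no reason to expect a different result.

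At week 12, I would expect about 60% of scrambled-control cells to fire repetitively, or roughly 12 of 20 per differentiation. The knockdown group should remain near the week 6 level of 20%, or roughly 4 of 20, perhaps somewhat higher if residual protein permits a little maturation. Most treated cells should give single spikes or brief, failing trains during the 500 ms steps. Holding near −70 mV keeps resting potential differences from explaining that gap, and the sister wells should show reduced UBE3A RNA and protein. This would represent stalled maturation, with no need for cells to lose an ability they already had.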